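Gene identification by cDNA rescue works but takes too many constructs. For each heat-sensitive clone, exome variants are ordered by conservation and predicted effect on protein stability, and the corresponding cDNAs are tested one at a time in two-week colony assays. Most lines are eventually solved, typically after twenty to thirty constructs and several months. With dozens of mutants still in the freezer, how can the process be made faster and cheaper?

Pool the cDNAs and let growth at the restrictive temperature pick the winner.

1. Stain DNA, tubulin and actin after a day at each temperature. Prioritize homozygous or hemizygous variants in genes matching the defect, and check for genes you have already solved. Alongside destabilizing missense changes, keep truncations and nonessential genes, since heat can make a dispensable protein necessary.
2. Combine each mutant's top thirty candidates, using lentiviral ORF collection clones to save on synthesis.
3. Transduce at a multiplicity of about 0.3, with 1,000 transduced cells per construct. Include empty vector to measure reversion.
4. Grow at both temperatures for two weeks, sequence the inserts, and confirm the enriched cDNA individually.

With dozens of mutants, one shared library lets you screen many in parallel. Without virus, transfect pools of five or six and split the positive pool. For unsolved lines, fuse them to test dominance and assign complementation groups, then look for a mutated gene shared within each group.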